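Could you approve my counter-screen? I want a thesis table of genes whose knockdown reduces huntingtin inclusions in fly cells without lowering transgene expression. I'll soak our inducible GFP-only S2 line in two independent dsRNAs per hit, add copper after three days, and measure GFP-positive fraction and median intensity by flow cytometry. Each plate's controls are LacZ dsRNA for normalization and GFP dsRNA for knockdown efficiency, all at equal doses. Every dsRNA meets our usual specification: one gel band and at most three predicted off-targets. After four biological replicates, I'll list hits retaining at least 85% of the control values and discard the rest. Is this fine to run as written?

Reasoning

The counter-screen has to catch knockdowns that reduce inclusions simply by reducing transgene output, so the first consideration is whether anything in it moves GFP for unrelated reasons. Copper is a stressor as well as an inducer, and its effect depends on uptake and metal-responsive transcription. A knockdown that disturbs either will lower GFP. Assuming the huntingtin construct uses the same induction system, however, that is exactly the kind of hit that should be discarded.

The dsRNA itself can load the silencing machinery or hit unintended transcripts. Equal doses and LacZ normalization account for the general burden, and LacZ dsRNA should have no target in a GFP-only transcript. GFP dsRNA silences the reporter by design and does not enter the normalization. But could LacZ dsRNA have a target among the cell's own transcripts? The specification allows it three predicted off-targets, like every other reagent. Two independent sequences protect each hit against such accidents, whereas every value in the table is divided by the result from this single sequence.

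If it silences even one gene that supports reporter expression, the control value falls, and hits that also lower expression will pass. For illustration, a control at 80% of normal would turn the 85% cutoff into 68%. Four replicates would all share that error.

The consequence follows from the normalization, but whether this LacZ preparation lowers GFP, and by how much, is unknown. A predicted match does not prove silencing, so the bias has to be measured.

The counter-screen therefore needs two additions on each plate: mock-soaked cells, and an equal dose of an unrelated control dsRNA with no 19-nucleotide matches to fly transcripts. Both should receive the same copper and be compared with LacZ for positive fraction and median intensity. LacZ can stay if all agree well within 15%, or if both dsRNAs are equally low, which suggests a general dsRNA effect. If only LacZ is low, normalize to the second control.

Run as written, the thesis table could claim only that these knockdowns left expression similar to that with LacZ dsRNA.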